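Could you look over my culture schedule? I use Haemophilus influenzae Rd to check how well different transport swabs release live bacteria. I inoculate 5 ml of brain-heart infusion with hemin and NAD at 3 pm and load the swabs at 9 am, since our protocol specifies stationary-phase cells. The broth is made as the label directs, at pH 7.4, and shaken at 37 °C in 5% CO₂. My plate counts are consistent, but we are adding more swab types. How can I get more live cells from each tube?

Try starting the broth at pH 9.0, and judge it by the plate count at 9 am. H. influenzae acidifies its medium as it grows, so a pH that suits young cultures need not leave the most survivors at 18 hours. It grows well from pH 9.0, and you can expect roughly four times the live count of a near-neutral start, probably because the extra base neutralizes acidic waste. Testing only a few tenths above 7.4 could miss that gain.

1. For each batch, dissolve 3.7 g of broth powder in 90 ml of water, autoclave at 121 °C for 15 minutes, and cool.
2. Titrate separate batches to pH 7.5, 8.5 and 9.0 with 1 M NaOH. Doing this after autoclaving avoids heating sugars in alkali. Bring each to 100 ml and filter at 0.22 µm.
3. Just before inoculating, add hemin to 10 µg/ml and NAD to 2 µg/ml, since NAD degrades in alkali. Confirm the pH on an aliquot.
4. Put equal inocula into 5 ml portions in vented tubes. Incubate at 37 °C, 5% CO₂ and 200 rpm.
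5. At 18 hours, measure the final pH and plate dilutions on chocolate agar. Calculate CFU/ml as colonies × dilution factor ÷ ml plated. Optical density cannot substitute, because it includes dead cells.
6. Run the comparison on three separate days and adopt the start with the highest count.

The evidence for pH 9.0 is narrow, and it is not a proven optimum, so let your counts decide. Retest if you change the strain, medium or harvest time, or move to room air, since CO₂ also acidifies broth. Do not use this approach with added ornithine, because strains with ornithine decarboxylase raise the pH themselves and can die off overnight. Finally, check that the new broth does not itself alter release from the swabs.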